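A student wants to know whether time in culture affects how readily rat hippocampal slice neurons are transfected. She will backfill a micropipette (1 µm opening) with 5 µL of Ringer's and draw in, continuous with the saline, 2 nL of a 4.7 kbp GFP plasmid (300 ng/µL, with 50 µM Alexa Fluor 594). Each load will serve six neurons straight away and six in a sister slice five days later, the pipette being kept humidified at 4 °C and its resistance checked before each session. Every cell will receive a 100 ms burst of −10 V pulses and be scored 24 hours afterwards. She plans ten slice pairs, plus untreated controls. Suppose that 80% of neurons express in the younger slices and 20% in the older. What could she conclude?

Her older slices also get an older pipette load, so it matters whether the DNA stays at the tip. The 2 nL occupies roughly the last millimetre or less of the taper, with no barrier between it and 2,500 times as much saline. A plasmid this size diffuses at roughly 2 to 4 µm²/s, spreading about 0.1 mm in half an hour but 1 to 2 mm in five days, even in the cold.

The first session therefore uses nearly full-strength DNA. By the second, diffusion into the widening shank will have lowered the tip concentration by roughly tenfold or more, which could readily explain a fall from 80% to 20%. Humidification only prevents evaporation, and resistance reports on the opening and electrolyte, so it would look normal. The Alexa dye would be faint, but it diffuses much faster than plasmid and cannot measure the remaining DNA.

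She could not conclude that time in culture reduces transfectability, because dilution is expected in all ten pairs and could produce the whole effect. She should front-load fresh plasmid from the same stock just before each session, ideally testing slices of both ages on the same day in alternating order.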